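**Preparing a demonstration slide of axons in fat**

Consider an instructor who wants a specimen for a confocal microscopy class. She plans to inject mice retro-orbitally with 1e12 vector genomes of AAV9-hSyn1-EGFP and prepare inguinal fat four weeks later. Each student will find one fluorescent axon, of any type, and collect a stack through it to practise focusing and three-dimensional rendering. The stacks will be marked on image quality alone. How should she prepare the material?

The choice of promoter depends on what the images must support. In inguinal fat, systemic AAV9-hSyn1 can label only a few axons and omit those positive for tyrosine hydroxylase (TH) or CGRP. That matters when someone estimates density, compares fibre classes or claims that a region has no nerves. Results differ between laboratories, so such work begins by co-staining pilot tissue for the reporter and both markers, with EF1α tried if coverage is inadequate.

Here, each student needs one axon, and its class is irrelevant. Even sparse labelling serves the exercise, and the low non-neuronal background of hSyn1 makes a fibre easier to render. The instructor can use her intended vector, and her check is simply that some axons are visible.

1. Inject the mice as planned under the approved animal protocol. Include a saline-injected animal to show what the tissue's own fluorescence looks like.
2. After four weeks, dissect the inguinal pads and fix them in paraformaldehyde, keeping them away from light.
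3. Wash the tissue and cut pieces thin enough for the working distance of the class objective. Prepare several from each pad, since labelled fibres may be far apart.
4. Mount the pieces with spacers so that the coverslip does not crush them.
5. Scan at low magnification for thin, continuous green fibres. View the saline specimen with identical settings to avoid mistaking autofluorescence for an axon.
6. Record the stage positions of a few good fibres, so that class time is spent on imaging.
7. Set the laser power and gain to show each fibre without saturating it, and choose a step size suited to the objective.

The exercise needs neither marker staining nor a second promoter. She should order the hSyn1 vector and give the students the slides with the clearest axons.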